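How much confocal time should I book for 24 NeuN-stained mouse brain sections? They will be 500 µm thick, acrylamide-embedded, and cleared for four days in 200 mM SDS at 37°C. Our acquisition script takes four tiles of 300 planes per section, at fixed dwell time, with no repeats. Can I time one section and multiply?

**Best answer:** Four days is a heavy treatment, and pushing a step can reduce its output. In silver-enhanced Raman measurements, for instance, excess berberine weakens its own signal, possibly by keeping the particles from clustering. Your NeuN labeling could likewise be best after one to two days and shallower by three, probably through epitope damage. Findings are mixed, so check depth profiles when judging the staining itself.

To alter your booking, however, weaker labeling would have to change the number of planes, the exposure or the number of attempts. Your script fixes all three, so a dim stack takes as long as a bright one. Time one section, including mounting and positioning, multiply by 24, and add the usual setup time.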